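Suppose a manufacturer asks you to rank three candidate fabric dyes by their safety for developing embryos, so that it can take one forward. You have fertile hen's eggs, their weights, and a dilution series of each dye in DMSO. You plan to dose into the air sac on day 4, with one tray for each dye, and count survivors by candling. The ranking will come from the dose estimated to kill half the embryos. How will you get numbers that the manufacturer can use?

Your ranking depends on what happens just after each injection. Close the hole and lay that egg flat before you reach for another. Early embryos ride on top of the yolk, and a few minutes upright, probably spent against concentrated DMSO, reportedly raises mortality. If you inject by the tray, your slowest tray may become your most toxic dye.

So have the wax molten, the labels written and a sideways rack waiting. Randomise live eggs and interleave dyes, doses and controls. Disinfect one egg, drill it, put 20 µl on the unbroken inner membrane, seal it and have it horizontal in seconds. Keep it horizontal in a random incubator position at 37.5°C and 60% humidity, turning every six hours.

This advice rests on experience, and the size of the penalty is unknown, so rehearse with solvent-only and untouched eggs. Solvent losses much beyond a tenth by day 18 should send you back to your handling. Then, before ranking your fitted curves, measure tissue levels at each dose. Your apparently safest dye may simply have failed to cross the membrane.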